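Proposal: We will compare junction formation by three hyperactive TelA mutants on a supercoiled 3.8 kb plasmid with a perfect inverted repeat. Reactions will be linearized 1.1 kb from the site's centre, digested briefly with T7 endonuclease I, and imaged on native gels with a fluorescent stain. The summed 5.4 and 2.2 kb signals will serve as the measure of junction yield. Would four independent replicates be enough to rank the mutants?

Review: Before counting replicates, consider that selected breakdown products are standing in for their parent molecule. A proxy of that sort requires a steady share of the parent to end up in the chosen products. If most goes elsewhere, and the share varies, repetition only makes a biased number more precise.

Your chosen bands come from junctions cut on just two strands. Any junction cut further goes uncounted, so yields will be too low, and differences in cleavage could pass for differences between mutants.

For this system, the uncounted route is the major one. T7 endonuclease I turns hyperactive TelA junctions at perfect inverted repeats predominantly into arm-length pieces, here 2.7 and 1.1 kb, even in mild digests. It behaves as if cutting all four strands, for reasons not yet established, and asymmetric centres do not consistently restore two-arm products. Nor can you simply measure arms in the crude digest, since telomere resolution produces them too.

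Measure the slow species as a fraction of each lane before nuclease treatment, scoring multimers separately. Use digestion to check their identity: purify each, expect mainly 2.7 and 1.1 kb, and compare with both a nuclease-free sample and digested unreacted linear plasmid. Then choose the replicate number from the scatter in a pilot of that measurement.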